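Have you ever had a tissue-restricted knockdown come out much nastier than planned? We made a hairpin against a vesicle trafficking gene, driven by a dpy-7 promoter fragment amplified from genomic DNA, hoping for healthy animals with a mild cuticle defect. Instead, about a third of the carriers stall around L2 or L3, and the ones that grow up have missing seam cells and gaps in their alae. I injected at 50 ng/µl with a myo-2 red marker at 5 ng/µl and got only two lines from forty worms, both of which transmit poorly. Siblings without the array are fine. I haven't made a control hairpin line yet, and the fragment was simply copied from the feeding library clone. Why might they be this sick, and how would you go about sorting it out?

The likeliest explanation is that the hairpin works too well. Epidermal trafficking is essential for molting and growth, and dpy-7 turns on in the embryo, so strong knockdown could explain the arrest and seam defects. Two poorly transmitting lines suggest you may even have selected the milder arrays. Look for stuck, unshed cuticle in the stalled larvae.

The native dpy-7 promoter is also weakly active in dividing seam cells, so it might silence your gene there directly. Rebuild with dpy-7syn1, whose two altered GATA sites restrict it to the hypodermis. It can spare the seam even with systemic RNAi intact, but spread varies between constructs and labs, so test both promoters with a GFP hairpin against seam and hypodermal reporters.

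Next comes toxicity from the array itself, since many promoter copies can disturb epidermal gene expression, and myo-2 markers can also cause sickness. Make the control now, with a GFP or other irrelevant hairpin in the same mix. If those animals are sick too, the array is at least partly responsible.

Alongside it, inject your hairpin at 1, 5 and 15 ng/µl, with the marker at 2 and carrier DNA to 100 total. Keep several lines per dose, and use a recombination-deficient cloning strain to keep the repeat intact.

Library fragments can also hit paralogs, so sequence yours and check for matches of about 20 bases or more. The same phenotype from a nonoverlapping fragment would confirm the target. Silencing could also be spreading to other tissues, which you can test by crossing into sid-1 and looking for improvement. This won't fix promoter leakage.

If low doses still arrest, try diluted feeding RNAi from L1 in an epidermis-rescued rde-1 strain, or an auxin-inducible degron for control over timing.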